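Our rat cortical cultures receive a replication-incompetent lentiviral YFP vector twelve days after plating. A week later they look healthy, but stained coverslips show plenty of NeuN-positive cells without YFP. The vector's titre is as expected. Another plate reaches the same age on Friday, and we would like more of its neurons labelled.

Most people would add more vector, but extra particles face the same obstacle. Labelling requires membrane contact, and contact requires crossing the hyaluronan mesh that maturing neurons secrete. Its openings can be smaller than the vector, so cutting it should expose more neurons. On Friday, therefore, add freshly dissolved hyaluronidase with the vector to a final 30 U/mL, and keep both there for at least two days. Expect better coverage without detectable extra death, but go no higher. Evidence is slim, so compare labelling and survival with vector-only sister wells.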